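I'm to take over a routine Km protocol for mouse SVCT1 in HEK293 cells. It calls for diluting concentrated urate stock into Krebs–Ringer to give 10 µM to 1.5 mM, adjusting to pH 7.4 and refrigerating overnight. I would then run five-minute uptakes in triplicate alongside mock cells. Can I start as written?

The protocol keeps physiological conditions at the expense of solubility. That trade often rests on an untested belief that anything far from neutral must cripple a protein, so workable alternatives never get tried.

Here the top solutions may precipitate, flattening the curve and making Km look too low. At pH 10 they would be workable, but charging for dianion formation and stress predicts only 40% activity, which would wrongly send me back to the doubtful tubes.

SVCT1 actually moves urate about equally well at either pH over five minutes. This is unexplained and lightly replicated, so I'll first compare mock-subtracted clearance at 10 µM in sodium-matched buffers, using 20 mM CAPS for pH 10. Provided the ratio is close to one, uptake is linear and the cells stay intact, I'll prepare the series fresh at pH 10 and state that pH with the fitted constants.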